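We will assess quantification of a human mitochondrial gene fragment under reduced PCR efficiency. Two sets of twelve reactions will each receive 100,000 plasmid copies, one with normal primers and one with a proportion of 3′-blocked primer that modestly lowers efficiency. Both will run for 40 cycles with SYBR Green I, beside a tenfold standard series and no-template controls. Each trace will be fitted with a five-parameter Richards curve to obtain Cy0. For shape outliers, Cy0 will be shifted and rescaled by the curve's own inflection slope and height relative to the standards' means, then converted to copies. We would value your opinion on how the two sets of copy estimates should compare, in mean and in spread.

Both sets should average near 100,000 copies, with broadly similar spread. The blocked-primer set may retain a small bias and be somewhat more variable.

Blocked primer lowers the yield per cycle, giving a later, shallower curve. Cy0, where the inflection tangent meets the baseline, already offsets part of that delay because a shallower tangent reaches further back. The slope and height correction should remove much of the remainder when inhibition is modest.

Using each reaction's own parameters does carry their fitting error into its estimate. For that to dominate, the parameters would have to be poorly constrained, as with weak traces or curves cut off before the plateau. Here, 100,000 copies should rise at roughly cycle 20, leaving a well-defined baseline, transition and plateau within 40 cycles. Slope and height should therefore be estimated closely, and sampling variation in template number is negligible. The added noise should be small beside the bias being removed, and twelve replicates per set are reasonable for comparing the means.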